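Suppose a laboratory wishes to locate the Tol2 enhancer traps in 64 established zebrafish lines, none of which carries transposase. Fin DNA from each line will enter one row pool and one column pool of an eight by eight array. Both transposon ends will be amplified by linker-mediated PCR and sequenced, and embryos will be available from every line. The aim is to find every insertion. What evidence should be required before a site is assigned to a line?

Requiring two junctions and a typical read count risks losing real traps. In maize Mutator libraries made by nested PCR, about a quarter of sites yield only one end and counts span a several-hundredfold range, presumably through unequal amplification. An insertion detected in both its pools nevertheless usually agrees within twofold, and maize sites can be called from either end by their presence in one row and one column, sampled from opposite leaves.

Those proportions need not hold for Tol2, so begin by tabulating the ratio between ends and the fraction of one-ended sites. Merge the ends at one coordinate, allowing for Tol2's eight-base duplication, sum their reads, and divide by pool totals. Provisionally assign sites present in exactly one row and one column, whatever their abundance. Sites in several of each require further genotyping.

Next, test about 20 one-ended or weak calls and about 20 strong, two-ended calls by locus-specific PCR, using several embryos each to allow for segregation. Retain the first group if it confirms about as often as the second. Otherwise, require individual confirmation before assigning those sites.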